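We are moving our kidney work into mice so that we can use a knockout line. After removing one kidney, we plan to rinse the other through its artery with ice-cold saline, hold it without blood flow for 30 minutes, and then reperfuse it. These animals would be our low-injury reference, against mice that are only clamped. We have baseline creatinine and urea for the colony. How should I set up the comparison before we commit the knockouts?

Creatinine after a flush reflects what the fluid did to the kidney as well as the time without blood. In male rats, 30 minutes of warm clamping is mild, and adding cold saline can make the injury worse and longer lasting. Saline harms similarly at 4 and 15 °C, whereas histidine-tryptophan-ketoglutarate (HTK) preservation solution harms less, especially at 4 °C. Your reference group could therefore be substantially injured.

The evidence is thin, laboratories disagree, and mice may tolerate clamping differently, so pilot this in wild-type animals.

1. Randomize to sham, clamp only, vessel incision and repair without flushing, and saline or HTK at each temperature. Match ischemia times.
2. Measure creatinine and urea at baseline and on days 1, 3 and 5. Score necrosis in separate cohorts on those postoperative days, especially 3 and 5.
3. Confirm that shams stay normal, and see whether clamped mice are recovering by day 3.

Default to HTK at 4 °C for flushing, but call it a low-injury reference only if your pilot supports that.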